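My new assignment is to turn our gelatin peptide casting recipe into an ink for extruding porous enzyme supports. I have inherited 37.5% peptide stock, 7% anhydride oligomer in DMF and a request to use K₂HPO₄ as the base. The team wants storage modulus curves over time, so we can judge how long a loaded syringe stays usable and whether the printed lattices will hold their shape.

Those curves will only help if the ink is homogeneous when it starts reacting. Loading all three stocks together is tempting, but concentrated phosphate precipitates the peptide, and the oligomer would begin fixing that unevenness into a weak gel. Using phosphate as a final trigger looks no safer. That order is untested as far as I know, but the solid would have to dissolve during cross-linking.

So I need to let the cloudiness come and go first. About 104 mM phosphate in the premix gives more working time than the 174 mM used for casting. I'll add 200 µL of 0.52 M K₂HPO₄ to 800 µL of peptide and mix thoroughly for a minimum of 30 s, stopping only when it is entirely clear. Then I'll add 1 mL of oligomer, start the clock, vortex for 5 s and load.

I'll set the printing window from my own time sweep and a trial extrusion, since reaching a particular modulus doesn't establish a deadline or a full cure. If the cured lattices are weak, my first question will be whether the premix really cleared.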